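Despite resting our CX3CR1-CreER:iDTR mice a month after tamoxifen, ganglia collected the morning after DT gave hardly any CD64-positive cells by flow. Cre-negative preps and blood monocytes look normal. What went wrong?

Most likely nothing went wrong, and you have depleted the ganglion macrophages. Resident macrophages in sensory ganglia express CX3CR1, and many turn over slowly enough to retain DTR a month after tamoxifen. The rest period spares blood monocytes because they are replaced from unrecombined marrow precursors, but it doesn't make the model specific to microglia. Your normal Cre-negative preps argue against a digestion or staining problem, assuming they were processed alongside.

To confirm, stain ganglion sections for Iba1 with CD68 or F4/80, which will show whether the cells are really gone without relying on dissociation. Include spinal cord from the same mice and, if possible, a Cre-positive group given tamoxifen but no DT. For flow, use counting beads and report cells per ganglion.

If you wanted to spare these macrophages, a longer rest is unlikely to be enough. Instead, collect or test three days after the last DT dose. With two 50 µg/kg doses 48 hours apart, dorsal root ganglion macrophage numbers should be back by then, while spinal microglia remain largely absent. The window is narrow and may vary, so pilot days 2, 3 and 4, and bear in mind that the new macrophages may not function normally. You could also try low-dose intrathecal DT, although it can reach the ganglia too. Tmem119-CreER or P2ry12-CreER is more selective, though recombination can be less complete. Treat any phenotype on days 1 or 2 as the result of losing both microglia and ganglion macrophages.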